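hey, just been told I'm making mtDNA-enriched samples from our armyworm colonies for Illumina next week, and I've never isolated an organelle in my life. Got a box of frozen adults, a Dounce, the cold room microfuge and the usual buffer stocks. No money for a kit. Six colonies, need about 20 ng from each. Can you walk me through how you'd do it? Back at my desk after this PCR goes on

Use three spin speeds, since much of the nuclear DNA in moth thorax stays suspended after the first. Per colony, Dounce 3 to 5 descaled thoraces, about ten loose-pestle strokes, in 1.5 ml ice-cold 320 mM sucrose, 10 mM Tris pH 7.8, 1 mM EDTA. In the cold room, spin at 1,000 g, 6,000 g, then 13,000 g, 10 minutes each, moving the supernatant to a fresh tube between spins. The last pellet is your sample. Wash it once.

Lyse in 200 µl TE with 100 mM NaCl, 0.5% SDS and 0.2 mg/ml proteinase K for an hour at 55 °C. RNase treat, phenol-chloroform extract, ethanol precipitate with glycogen, dissolve in 20 µl Tris and Qubit it.

Skip DNase, since frozen mitochondria leak. Practise on spare moths, as the middle speed may need tuning. Pick whichever gives the best mitochondrial to nuclear qPCR ratio while leaving 20 ng. Keep the earlier pellets, because even total DNA usually gives a mitogenome from 1 to 2 Gb.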